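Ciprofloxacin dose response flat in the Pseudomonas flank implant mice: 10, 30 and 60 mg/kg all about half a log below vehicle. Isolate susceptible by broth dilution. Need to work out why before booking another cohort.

My best bet is biofilm tolerance. Broth dilution only tells me about growing planktonic cells, so 10 mg/kg may already be killing the susceptible fraction and leaving survivors that six times more drug can't touch.

Next is inadequate exposure. Ciprofloxacin's half-life in mice is only about an hour, and I want a total AUC/MIC of roughly 125 or more. With infrequent or oral dosing and an MIC near the breakpoint, all three groups could fall short. I'll check that against published mouse PK and review the dosing solutions, since ciprofloxacin precipitates near neutral pH and all three could have delivered similar amounts. The fix would be properly dissolved drug given subcutaneously every 8 to 12 hours. If the implants are intact tubes, exposure could also be poor inside the lumen, which has no flow and plugs with host tissue, though ciprofloxacin may get in well enough. Resistance selected during treatment comes third, and would argue for a combination.

I can narrow these down without mice. I'll grow biofilm on the same material to the age it was at first dose, expose it for 24 hours to 0 and 1 to 100 times MIC alongside planktonic cultures, then rinse well, sonicate and plate. A plateau at achievable concentrations supports tolerance, while good killing sends me back to exposure. If I saved colonies from treated implants, I'll repeat their MICs, with a fourfold or greater rise pointing to resistance. I'll also plate sonicate from an untreated implant before and after extra vortexing and sonication, since poor recovery could blur differences.

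If the bench work points to exposure, I'll run a small PK study at 10 and 60 mg/kg, sampling plasma and the tissue around the implant. With adequate levels and tubular implants, I'll test access by comparing intact pieces with ones split lengthwise before inoculation and placed open side down against the tissue. If the bench work points to tolerance, higher doses are unlikely to help, so the next cohort should compare early with delayed treatment at one dose, plus a combination with tobramycin or colistin if it works in vitro.

Either way, I'll include counts at the start of treatment and plate implant and tissue separately. At present I can't tell whether that half log is killing or just slower growth.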